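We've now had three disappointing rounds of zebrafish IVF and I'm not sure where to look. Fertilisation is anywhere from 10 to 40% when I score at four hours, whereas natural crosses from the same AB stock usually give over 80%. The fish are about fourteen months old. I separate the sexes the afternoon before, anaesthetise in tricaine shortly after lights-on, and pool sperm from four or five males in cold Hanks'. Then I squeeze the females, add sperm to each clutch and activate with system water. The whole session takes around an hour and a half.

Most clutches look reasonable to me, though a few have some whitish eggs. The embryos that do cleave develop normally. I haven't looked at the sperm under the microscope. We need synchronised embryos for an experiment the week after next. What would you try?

My best bet is the sperm, either too little of it or a pool that fades over the ninety minutes. Good natural crosses suggest the fish are fine, although males at fourteen months may give less milt.

Check this before the next round. Put a microlitre of the pool under the microscope, add several volumes of water and look immediately. It should be dense, nearly still in Hanks', and mostly vigorous on activation. Repeat at 30, 60 and 90 minutes. Movement before activation suggests water or urine contamination, or dilute Hanks'. If your records show later clutches doing worse, that also points to storage.

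I'd make fresh Hanks', adding the bicarbonate that day, and pool eight to ten well-dried males in about 100 µL on ice, so that it looks cloudy. Use it within 30 minutes, collecting a second batch if necessary. If yields are poor, crush dissected testes from two or three males into 100 to 200 µL.

The next suspect is egg handling. Water activates eggs and quickly prevents fertilisation, so rinse off the tricaine, blot each female and squeeze into a dry dish. Add 10 to 20 µL of sperm straight away, then about 0.5 mL of water, and wait two minutes before filling the dish.

Egg quality comes third. Whitish eggs are usually overripe or degenerating, and the rest of that clutch may be poor too. Use only yellowish, translucent clutches that come out easily, within an hour or so of lights-on, from females that spawned well one or two weeks earlier.

Run a trial this week on spare fish, splitting good clutches between sperm prepared your usual way and fresh testis sperm. If only the fresh sperm works, you have your answer. If both fail despite good motility, try younger females.

As a fallback, set up pairs with dividers, pull them in the morning and collect every ten minutes. Sorting at the two to four cell stage gives enough synchrony for most experiments.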